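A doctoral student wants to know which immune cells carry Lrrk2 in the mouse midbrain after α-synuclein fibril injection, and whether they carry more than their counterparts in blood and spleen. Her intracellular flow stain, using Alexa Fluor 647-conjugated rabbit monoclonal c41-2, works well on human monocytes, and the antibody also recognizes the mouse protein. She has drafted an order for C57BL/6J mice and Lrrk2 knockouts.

**1. What should she change about the order, and why?**

She should make BAC transgenics overexpressing unmutated mouse Lrrk2 from its own promoter (JAX 012466) her measurement group. Knockouts belong in every run, and a few nontransgenic littermates will test endogenous detection.

Mouse macrophages contain roughly one-fifth as much of the protein as human macrophages, so wild-type cells may look just like knockouts even with a good antibody. Another clone would face the same shortage. Transgenic macrophages reach approximately human levels.

**2. How should she carry out the measurement?**

She starts with spleen, staining surface markers before fixing, permeabilizing and titrating c41-2. The best concentration gives the widest separation between transgenic and knockout live CD45-positive, CD11b-positive cells. If transgenics separate and littermates do not, endogenous protein is below her detection limit. If neither separates, the staining needs work.

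Uninflamed, perfused brain holds few monocytes, so she injects 10 µg fibrils bilaterally into the midbrain, with saline controls. At 72 hours she collects blood and spleen, and digests perfused midbrain in 1 mg/mL collagenase IV and 20 µg/mL DNase I for 35 minutes at 37°C.

After excluding Ly6G-positive neutrophils, she divides CD11b-positive cells into CD45-low microglia and CD45-high infiltrates. She keeps both Ly6C-positive and Ly6C-negative infiltrates, since the latter can be richest in Lrrk2. For each population and tissue, specific signal equals transgenic median fluorescence minus the matching median from knockouts processed in parallel.

**3. What should she expect, and what may she claim?**

Both infiltrating subsets should stain clearly, with little or no signal in microglia and T cells. Each animal's blood shows whether recruited cells have more. She must report the values as overexpression, which may alter cell behavior. Supporting evidence is limited and the species ratio comes from culture, so her spleen pilot is an essential check. Negative staining does not prove absence, and native levels call for immunoblots of sorted cells.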